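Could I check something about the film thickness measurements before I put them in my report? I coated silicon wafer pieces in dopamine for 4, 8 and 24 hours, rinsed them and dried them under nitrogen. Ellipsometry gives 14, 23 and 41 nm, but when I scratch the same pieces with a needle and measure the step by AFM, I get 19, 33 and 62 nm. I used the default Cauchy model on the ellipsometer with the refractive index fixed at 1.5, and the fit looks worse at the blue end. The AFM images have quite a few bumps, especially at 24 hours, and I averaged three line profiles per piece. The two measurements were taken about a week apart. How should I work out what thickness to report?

Refit the ellipsometry and reanalyse the AFM before choosing, because both could be biased. I'd expect to report the refitted ellipsometric thickness, with AFM as a cross-check. Your AFM values are about 1.4 to 1.5 times higher throughout, which points to a systematic problem rather than a fixed offset or the week's delay.

The clearest fault is the optical model. Polydopamine absorbs, especially towards the blue, so a transparent Cauchy model fits badly there, and its index is usually nearer 1.7 than 1.5. Include the native oxide, ideally measured on a bare piece, and add an absorption term. Fit the 24-hour sample first, or all three together with shared optical constants, since thickness and index are hard to separate in thin films. A higher index will probably lower the thickness, so this correction may widen the gap.

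That makes the bumps the likeliest cause of the discrepancy. They are probably deposited aggregates, which inflate line averages, as does material piled beside the scratch. Level each image using only the exposed silicon, mask the bumps and scratch edges, and take the separation between the substrate and film peaks in a height histogram. Do this at three to five positions per piece. Check that the scratch floor is flat and clean, since a needle can gouge silicon and exaggerate the step. Scratching a bare piece with the same force will test that.

If the values still disagree, make a gentler scratch with a plastic tip and measure both ways on the same day. For future samples, coat the pieces vertically and sonicate briefly in water to reduce aggregates.

Report the mean and standard deviation for each method, along with the optical model and RMS roughness, and don't average the two methods together. If you can't get a stable optical fit, use the masked AFM step height as your main value and call the ellipsometry a model-dependent estimate.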